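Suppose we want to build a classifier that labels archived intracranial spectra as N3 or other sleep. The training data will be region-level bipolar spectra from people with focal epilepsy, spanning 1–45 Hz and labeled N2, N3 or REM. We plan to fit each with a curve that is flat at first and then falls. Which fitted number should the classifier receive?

Write the background as P(f) = 10^b/(k + f^χ). At low frequencies k dominates, giving a plateau. At high frequencies the log-log slope approaches −χ. The terms balance at the knee frequency, k^(1/χ).

In these recordings, fitted χ barely varies among sleep stages, making it a poor input, whereas the knee is lowest in N3. Lowering the knee puts more of the band on the falling portion, so a straight-line fit steepens too, and its exponent classifies about as well.

Therefore, either use the straight-line exponent, or supply knee frequency and report both exponents with it.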